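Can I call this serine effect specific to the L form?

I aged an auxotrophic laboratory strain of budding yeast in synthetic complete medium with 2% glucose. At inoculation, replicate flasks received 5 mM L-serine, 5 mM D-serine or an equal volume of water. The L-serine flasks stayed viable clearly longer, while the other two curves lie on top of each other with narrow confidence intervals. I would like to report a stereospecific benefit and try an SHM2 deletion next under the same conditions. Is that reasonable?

Yes, go ahead. D-serine becomes a misleading baseline at higher concentrations, around 10–30 mM in this kind of culture. There it extends lifespan itself, although less than L-serine does, so subtracting it removes part of the benefit you are trying to measure. Its inability to substitute for the nutrient gives no warning of this, and neither does its lack of effect on pH at 10 mM.

You used 5 mM, where D-serine is expected to track untreated cells, and your water flasks confirm that it does in your strain. The ordinary interpretation holds.

Calculate mean lifespan for each flask, then report L-serine minus water with its confidence interval. Show the D-serine group alongside. Using it as the reference would give essentially the same answer, so you can write that the extension is specific to L-serine at 5 mM. Keep the concentration in that sentence.

This dose also suits your next experiment. Age the SHM2 deletion with and without L-serine, since a deletion can shift baseline survival, and compare its gain with the parent's. Include glucose restriction to show that the mutant's lifespan can still be extended.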